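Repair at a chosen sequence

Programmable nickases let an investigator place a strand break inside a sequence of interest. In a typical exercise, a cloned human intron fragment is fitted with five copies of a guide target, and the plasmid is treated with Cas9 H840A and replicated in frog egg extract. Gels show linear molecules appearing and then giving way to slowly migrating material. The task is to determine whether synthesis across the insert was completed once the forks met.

Begin by rebuilding the insert with only one target. A run of five gives abundant collapse but can leave no detectable completion, plausibly because bound Cas9 obstructs repair. The fading linear band offers no reassurance, since broken molecules can enter large products without finishing synthesis.

Choose a guide that spares the loading control. Add the nickase complex during the final ten minutes of licensing, with nuclease-dead Cas9 in parallel. One target gives modest, variable collapse, so allow about six replicates.

From early undigested lanes, calculate f = 2L/(L + C), where L is linear and C is circular monomer. Extract two-hour samples with phenol–chloroform, as columns lose large products. Digest them and normalize the insert band to a control fragment and the nuclease-dead reaction. Repair must lift this value above 1 − f/2, adjusted for replication efficiency. If f is 0.4, for instance, 80% of the signal remains without any repair.

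Before accepting a negative answer, run enzyme-free tandem nicks protected by Tet repressor as a positive control. Intermediate target numbers and wider spacing remain untested.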